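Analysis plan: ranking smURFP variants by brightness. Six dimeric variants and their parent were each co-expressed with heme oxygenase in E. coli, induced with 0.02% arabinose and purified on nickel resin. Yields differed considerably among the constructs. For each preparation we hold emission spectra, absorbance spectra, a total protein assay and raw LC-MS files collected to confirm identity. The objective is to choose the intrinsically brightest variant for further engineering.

These signals arise from mixtures of chains with and without biliverdin. All chains count in the protein assay, but only loaded ones emit in the far red. Strong expression probably outruns biliverdin supply, so at this induction perhaps only a fifth of parental chains are loaded. Ranking by fluorescence per total protein could therefore reward a variant merely for expressing poorly.

1. We will sum each denaturing intact-protein run over both the apo form and the holo form, about 583 Da heavier, and deconvolute.
2. We will calculate f = holo/(apo + holo), assuming comparable ionization. We will not fix f at 0.5, because both sites in a dimer can fill.
3. We will rank by fluorescence divided by (f × chain concentration), using dilute samples and identical settings.
4. We will remake the leading candidates at 0.002% arabinose, where most parental chains should load, and remeasure. Corrected brightness should remain similar, while chromophore absorbance per total protein should rise with f.

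The expected loadings rest on limited evidence, so only measured values will enter the ranking.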